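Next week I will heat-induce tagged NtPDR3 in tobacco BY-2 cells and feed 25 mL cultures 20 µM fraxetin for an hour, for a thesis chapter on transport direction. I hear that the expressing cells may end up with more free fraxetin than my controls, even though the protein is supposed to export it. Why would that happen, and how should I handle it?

The rise can occur under your conditions, but its cause is unknown. Transporter in internal membranes might carry glycosides into compartments where they are hydrolysed. Alternatively, the expressing cells might just attach sugar more slowly or remove it faster. Present these only as possibilities.

You can assess direction without settling the mechanism. Expect controls to glycosylate more than half the fraxetin, and expressing cells to store around five times less glycoside, with most of the difference appearing free in the medium. Cellular parent alone misses that shift.

Heat-treat both lines at equal density. After feeding, filter and immediately freeze cells and filtrate, then extract the cells in acidified methanol. Quantify fraxetin plus conjugates in both fractions. Divide the cellular total by the combined total for retention, and the combined total by your 500 nmol dose for recovery.

Since slower conjugation would also reduce retention, seek separate support, such as diminished coumarin secretion from silenced plants under iron deficiency. In your chapter, interpret lower retention at comparable recovery as likely export, and leave the cause of the rise open.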